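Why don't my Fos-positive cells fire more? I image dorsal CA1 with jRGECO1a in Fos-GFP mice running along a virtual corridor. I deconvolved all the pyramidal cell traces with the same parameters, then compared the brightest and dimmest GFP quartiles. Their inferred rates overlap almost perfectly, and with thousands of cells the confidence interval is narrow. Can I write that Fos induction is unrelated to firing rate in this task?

Most people deconvolve everything identically, as you did, but that assumes a spike is equally bright in both groups. In slices, an action potential gives less signal in a Fos-induced CA1 cell than in a non-induced one. Your overlap therefore hints that the bright quartile fires more, or patterns its spikes differently. Extra cells only tighten the interval around a biased estimate. Checking decay constants won't help either, because kinetics stay similar while amplitude differs.

For now, write: "Inferred rates were comparable, but true firing may be higher in Fos-high cells, which show smaller spike-evoked transients ex vivo." Keep the "may", since the slice evidence is narrow and the mechanism unknown.

To get a number, patch and image adjacent GFP-bright and GFP-dim cells expressing jRGECO1a as yours do. Evoke counted spikes and bursts, and take the bright-to-dim ratio of integrated ΔF/F per spike. Provided responses are near linear, divide your in vivo ratio of integrated ΔF/F per second by it. Also report transient rate, amplitude, duration and integral separately, because counting events misses longer transients.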